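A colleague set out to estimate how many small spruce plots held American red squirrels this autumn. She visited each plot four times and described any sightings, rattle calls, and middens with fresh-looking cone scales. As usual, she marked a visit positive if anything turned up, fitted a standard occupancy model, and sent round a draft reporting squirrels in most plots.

Her estimate may be too high, because middens outlast their owners and rattles carry across boundaries. She should grade observations individually. Cone debris demonstrably added by squirrels between visits is unambiguous, while other fresh-looking debris and calls remain ambiguous.

She should then refit, giving each sign and grade its own detection probability in occupied plots, p, and in empty plots, f. Setting f to zero for unambiguous records confirms some plots and makes both rates estimable. Splitting the signs without allowing errors would change little. A refit with stricter grading will test her rules.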